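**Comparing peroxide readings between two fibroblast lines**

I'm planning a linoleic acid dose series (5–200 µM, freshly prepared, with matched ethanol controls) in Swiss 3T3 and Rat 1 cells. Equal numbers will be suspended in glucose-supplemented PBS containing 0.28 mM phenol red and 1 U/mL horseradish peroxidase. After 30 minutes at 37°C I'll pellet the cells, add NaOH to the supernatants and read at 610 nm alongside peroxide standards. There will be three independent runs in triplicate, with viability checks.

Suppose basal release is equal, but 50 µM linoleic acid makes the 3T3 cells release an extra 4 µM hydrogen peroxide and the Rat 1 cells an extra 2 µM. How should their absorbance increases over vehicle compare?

Let's follow the peroxide once it leaves a cell. Peroxidase uses it to oxidise phenol red, and the product accumulates until we add alkali and read it. With 280 µM dye and only a few micromolar extra peroxide, we have ample reagent and should be in the linear range. Subtracting vehicle removes the equal basal release.

Could one line destroy its peroxide before we trap it? Its catalase and peroxidases would have to compete with the enzyme in the medium. At 1 U/mL we have roughly 0.1 µM horseradish peroxidase, which captures peroxide within seconds, whereas ordinary cell suspensions clear it over minutes. Differences in scavenging should therefore barely affect recovery.

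Now we ask whether linoleic acid affects the detection chemistry directly. The NaOH overwhelms any pH effect on the indicator, but lipid hydroperoxides can feed the peroxidase and add signal to both lines. To pull our ratio from 2 down to 1.5, we would need the equivalent of 2 µM peroxide, meaning that 4% of the fatty acid was oxidised and fully detected. That is unlikely with a fresh preparation from good stock. Even 1% would give us 4.5 over 2.5, or 1.8. A cell-free tube containing linoleic acid would reveal any such offset, along with any haze, which is more relevant at the 200 µM end of the series.

So we expect the 3T3 absorbance increase over vehicle to be about twice the Rat 1 increase, corresponding to 4 and 2 µM on the standard curve. Both increases will be small, roughly several hundredths of an absorbance unit in a 1 cm cuvette, but measurable. The twofold relationship applies to the increases, while the raw readings will be closer together because they include dye background and basal release.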